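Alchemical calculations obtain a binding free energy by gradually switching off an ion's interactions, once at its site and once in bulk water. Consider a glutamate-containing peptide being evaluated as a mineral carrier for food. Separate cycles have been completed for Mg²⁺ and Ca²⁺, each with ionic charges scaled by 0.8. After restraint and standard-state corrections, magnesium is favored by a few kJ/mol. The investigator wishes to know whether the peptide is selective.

A thermodynamic cycle inherits the errors of its end states. Here, equal scaling can leave calcium's attraction to carboxylate too weak, so magnesium wins spuriously by approximately 3 kJ/mol.

The remedy is to complete the same cycle with acetate and fit each ion's factor independently to measured affinities. Suitable initial values are 0.80 for magnesium and 0.85 for calcium, applied also to the ligand, with neutral bound systems. The calcium value has limited support, making this check necessary. Recalculate the peptide and regard it as selective only if it clearly surpasses the acetate baseline.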